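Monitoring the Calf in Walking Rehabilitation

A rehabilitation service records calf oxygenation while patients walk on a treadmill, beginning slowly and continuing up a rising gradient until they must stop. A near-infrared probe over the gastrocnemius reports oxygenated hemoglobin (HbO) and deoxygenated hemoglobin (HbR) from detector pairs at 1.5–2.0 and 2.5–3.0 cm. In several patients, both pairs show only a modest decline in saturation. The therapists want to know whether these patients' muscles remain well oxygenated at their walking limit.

A modest decline may reflect the tissue covering the muscle, even when two pairs report it. The instrument works from the slope of log light amplitude against distance. Skin pigment dims all detectors by a similar proportion and hardly alters that slope. Subcutaneous fat, by contrast, makes up part of the tissue seen by each pair. It resembles muscle in resting saturation but responds less to exercise, and so it can flatten both records to a similar degree. A layer only millimeters deep can matter.

The assessment begins with a measurement of adipose thickness at the probe site in all patients, thin ones included. For each pair, calculate HbT = HbO + HbR and SmO2 = 100 × HbO/HbT, remembering that myoglobin contributes to these signals. Define the decline as SmO2 during slow walking minus SmO2 at the limit. A resting baseline would include any shifts in blood flow and tissue shape caused by starting to move.

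Next, compare total hemoglobin using 100 × (HbT_long − HbT_short)/HbT_short. The longer pair reaches deeper, and muscle is richer in hemoglobin than fat, so a positive percentage suggests layered tissue.

The central test is a plot of decline against thickness across patients. Fit decline = a + b × thickness separately for each pair, and state b with its confidence interval. A negative coefficient supports dilution, provided that sex or fitness does not explain it. A coefficient near zero is inconclusive when patients are few or similar in thickness.

Where the dependence appears, report the declines as probably attenuated and take thickness into account before comparing patients. Where thickness was never recorded, report fat's contribution as unknown. Matching traces establish only that either separation gives much the same answer.

The supporting evidence is sparse and concerns the thigh, so the calf needs this check in its own right. The fitted line does not supply a muscle-only value.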